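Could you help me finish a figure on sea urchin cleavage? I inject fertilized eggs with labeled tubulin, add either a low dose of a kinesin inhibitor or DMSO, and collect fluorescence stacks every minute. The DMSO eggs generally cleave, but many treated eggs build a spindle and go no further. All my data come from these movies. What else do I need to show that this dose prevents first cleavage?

You mainly need treated and DMSO eggs that have never been filmed. The inhibitor could leave eggs less able to withstand illumination or a warm stage, and your DMSO movies cannot reveal that vulnerability.

1. Inject eggs from one fertilization and assign them to drug or DMSO. Film half of each group and keep the rest dark at their normal culture temperature, with seawater and timing matched.
2. Fix all four groups together once cleavage should be complete. Count cleaved embryos, using a DNA stain to confirm that chromosomes separated.
3. Subtract the treated fraction cleaving from the DMSO fraction, separately for filmed and dark eggs. Check that other females give the same pattern.

You can credit the drug with the gap that survives in the dark. If that gap is near zero, with a confidence interval too tight to hide an important effect, describe the block as dependent on imaging. In that case, leave some eggs unlit on the stage to distinguish light from chamber conditions, correct whichever is responsible, and see whether cleavage returns.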